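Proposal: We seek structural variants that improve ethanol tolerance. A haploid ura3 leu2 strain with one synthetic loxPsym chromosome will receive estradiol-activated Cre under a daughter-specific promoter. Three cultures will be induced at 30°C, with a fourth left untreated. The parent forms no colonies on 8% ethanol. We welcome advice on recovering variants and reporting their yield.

Review: The treatment harms the cells in which it works, and it won't work in all of them. Any later growth then shifts the population towards those it missed. Mammalian cultures can lose gene-edited cells for what is probably this reason, as those cells took up the most toxic transfection reagent.

Here the missed cells include mothers, which don't express this Cre, and cells with mutated Cre. They probably gain while recombining cells die or lag. Counting every ethanol survivor as a variant could inflate the yield two- to fourfold.

An empty plate from the untreated culture won't protect you, because unrearranged colonies can also depend on induction, for reasons unknown. Install a reporter in which inversion between wild-type loxP sites switches cells from Ura+ to Leu+. Follow switching and viability to set the exposure, taking 15% switching at four hours as a rough guide from nonsynthetic yeast. Plate without leucine at the lowest ethanol concentration that stops the parent, and expect few colonies.

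Finally, run PCR across loxPsym sites in random isolates and sequence some negatives. If p is the PCR-positive fraction and q the rearranged fraction of sequenced negatives, report p + (1 − p)q with counts and uncertainty.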